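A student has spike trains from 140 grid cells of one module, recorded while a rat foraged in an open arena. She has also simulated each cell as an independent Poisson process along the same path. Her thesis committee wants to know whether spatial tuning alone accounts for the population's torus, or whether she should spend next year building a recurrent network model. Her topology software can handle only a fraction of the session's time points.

**1. Which time points should she analyze before deciding?**

She needs two equal subsets of each dataset's movement periods, such as 15,000 random population vectors and the 15,000 with the highest mean activity. Either rule alone can pick the winner. Recordings show their torus in the most active vectors and largely lose it under random sampling, while plain Poisson simulations do the opposite. High activity probably marks reliable oscillation peaks in the rat, but only chance excess spikes in the model. Raising simulated rates does not close the gap.

**2. What control and measurements does she need?**

She should add a simulation with all rates multiplied by one shared, rectified sum of cosines, scaled to average one. Its frequencies come from her spike spectra, typically near 4 and 8 Hz. It should respond to selection as the recording does.

Every subset then goes through six principal components, density-based reduction to 1,200 points, and persistent homology through H2. She scores loops (H1) and cavities (H2) separately:

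Γ = 1 − d(B/u(B), R/u(R)).

Here d is bottleneck distance, B is the barcode, and u is the largest difference in births or deaths between any two bars. The reference R keeps the two longest H1 bars and the longest H2 bar, shrinking the others to their dimension's minimum length. Building R from the recording measures resemblance. For each dataset's own clarity, she uses its own barcode and lengthens the reference's second H1 bar to match the first.

Both scores must be high against her shuffles. The longest H1 bar's death minus the longest H2 bar's birth should be clearly positive.

**3. What should the committee see?**

It should see all three datasets under both rules, over about 20 simulations and draws, with any reversal stated. She must measure its size herself, because existing evidence is thin. A Poisson torus that fails only among highly active vectors does not show that recurrence is needed.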